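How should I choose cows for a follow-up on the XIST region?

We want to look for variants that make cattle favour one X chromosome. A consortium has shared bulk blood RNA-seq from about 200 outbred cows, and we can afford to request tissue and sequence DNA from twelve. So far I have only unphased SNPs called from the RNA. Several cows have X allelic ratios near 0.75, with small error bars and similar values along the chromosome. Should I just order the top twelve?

**Accepted answer**

Look at their autosomes before you spend anything. A sample can reach 0.75 without favouring either X. For example, equal amounts of RNA from a heterozygote and a homozygote give exactly that ratio at a site. Some shared cattle libraries show imbalance on autosomes as well, and neither small error bars, consistency along the X nor reference-bias filters will expose them. Nobody has established why, though pooling, contamination and chimerism are candidates. Picking the highest X values can enrich your shortlist for those very samples.

Start by cleaning the counts. After correcting mapping bias, retain SNPs with ten or more reads on both alleles, use only the best-covered one per gene, and drop any whose reference fraction averages outside 0.40–0.60 over the herd.

Next, cut out pseudoautosomal and escape regions. Among cows provisionally scoring at least 0.70, these appear as megabase windows averaging below roughly 0.65. Reduce both numbers if you have few such cows.

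Convert each reference fraction r into x = max(r, 1 − r). Wherever ten or more SNPs remain, maximise the likelihood under Normal(x; μ, σ) + Normal(x; 1 − μ, σ), allowing μ from 0.5 to 1.

Now comes the part that decides your shortlist. Put the two autosomes most similar in size to the X through exactly the same variant calling, SNP filters and fit. Check that typical cows land at 0.50–0.60, since the threshold is only empirical. **Strike off every cow with either autosome at 0.60 or higher.** Scatter the autosomes against each other and against the X. If all three are raised, the imbalance is sample-wide. If just one autosome is raised, still exclude her, because whatever affects it might affect the X.

Rank the survivors by μ, which now approximates the proportion of cells sharing an active X. You won't know which parent supplied it, and X-specific artifacts remain possible. Your most extreme cows may also be invisible, since finding almost total skew takes DNA genotypes.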